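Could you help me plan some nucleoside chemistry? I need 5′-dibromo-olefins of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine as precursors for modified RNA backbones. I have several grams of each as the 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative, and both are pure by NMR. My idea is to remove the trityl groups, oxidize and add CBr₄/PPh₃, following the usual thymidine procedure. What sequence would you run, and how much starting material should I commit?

Keep the trityl groups on until you have benzoylated N3 of each uracil. Without that protection, the thymidine procedure can give very little olefin from these substrates. You get a highly polar material that further heat or time will not convert. The 2′-substituent may favor a C3′-endo pucker that lets the base react with the aldehyde, although this is unproven.

Pilot each compound as follows.

1. Stir it in pyridine with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) for 3–4 hours at room temperature, then work up. The trityl prevents esterification at the 5′-position.
2. Remove the trityl over one hour using 3% trichloroacetic acid in dichloromethane with triethylsilane (3 equivalents). Wash with bicarbonate and purify by column.
3. Verify that the imide NH has disappeared and a benzoyl carbon signal has appeared around 168–170 ppm.
4. Behind a shield, heat the alcohol with IBX (2.5 equivalents) in acetonitrile for two hours at a bath temperature of 85 °C. Chill, filter and coevaporate with dry acetonitrile.
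5. Combine CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane for 30 minutes at 0 °C. Drip in the crude aldehyde and allow two hours at room temperature.
6. Follow an aqueous workup with cold ether to precipitate phosphine oxide, then chromatograph in hexane and ethyl acetate.
7. Confirm a doublet near 6.25 ppm (J ≈ 9 Hz, CDCl₃) and a 1:2:1 mass pattern. If polar material dominates, check whether the benzoyl survived.

Expect a little over half through oxidation and olefination, and about a third overall. Divide the moles you need by 0.35 and add enough for the pilot. Leave the benzoyl in place afterward, since the final ammonia treatment of your oligonucleotide removes it.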